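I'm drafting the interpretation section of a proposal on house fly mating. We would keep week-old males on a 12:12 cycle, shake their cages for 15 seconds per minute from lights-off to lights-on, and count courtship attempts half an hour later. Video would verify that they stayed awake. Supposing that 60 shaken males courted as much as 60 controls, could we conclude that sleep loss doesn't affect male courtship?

That sentence would generalise from one length of deprivation and one time of observation. Losing sleep does not necessarily create enough sleep need to disrupt a behaviour, and the behaviour's sensitivity may vary through the day. More animals make the estimate more precise without telling you about any other schedule.

Your video would establish wakefulness, but you would have sampled only a 12-hour night followed by dawn. In Drosophila, that same schedule, ZT12-ZT0, leaves courtship roughly normal, even though ZT16-ZT4 reduces it and 16 hours severely impairs it. Morning arousal may obscure moderate sleepiness, but that remains speculation. House flies needn't behave alike, yet there is reason to suspect that you would be overlooking a real effect.

You could claim only that this overnight treatment produced no detectable change at this hour. To go further, propose adding ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4, each tested 30 minutes after it ends beside undisturbed males, with rebound sleep measured in parallel cages.

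Should a deficit emerge, you will need to separate it from the effects of being rattled. Pair ZT12-ZT4 at 15 seconds per minute with ZT20-ZT4 at 30 seconds per minute. Total shaking and end time are then the same, and markedly better courtship after the compressed schedule would support prolonged sleep loss as the cause.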